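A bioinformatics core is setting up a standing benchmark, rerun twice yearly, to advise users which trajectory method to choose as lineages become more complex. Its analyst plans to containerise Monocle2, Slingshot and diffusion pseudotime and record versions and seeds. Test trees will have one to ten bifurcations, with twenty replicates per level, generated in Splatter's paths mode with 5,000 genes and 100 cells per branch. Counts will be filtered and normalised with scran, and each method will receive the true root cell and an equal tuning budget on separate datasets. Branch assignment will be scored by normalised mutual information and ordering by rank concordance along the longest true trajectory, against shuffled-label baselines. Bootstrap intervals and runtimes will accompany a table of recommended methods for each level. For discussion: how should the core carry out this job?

The useful question is whether a method that wins on these trees would also win on your users' data. Containers, a shared root and separate tuning datasets make the contest reproducible and procedurally fair. They do not make the simulator's assumptions affect every method equally. Splatter builds paths by interpolating gene means between randomly perturbed endpoints, producing a particular geometry with evenly populated branches here. Principal curves, embedded trees and diffusion distances respond differently to that geometry. Twenty replicates could therefore give narrow intervals around a ranking peculiar to Splatter, and each rerun would repeat it.

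The reference answer also needs attention. Splatter reports steps within each path, so true ordering requires adding the lengths of ancestral paths. Moreover, specifying a tree does not guarantee that its branches remain distinguishable after noise and normalisation. If sister branches barely separate, or unrelated ones lie close together, declining scores could reflect weak signal rather than complexity. Shuffled labels show the chance floor, but say nothing about the best achievable score.

Other concerns seem tolerable. Cell number rises from roughly 300 to 2,100 across levels, but fixing the total would thin each branch, and methods within a level see identical data. The table simply applies to that sampling depth. Normalised mutual information can favour finer partitions, which the shuffled baselines help expose. Ordering along the longest trajectory ignores side branches, but the assignment score partly covers them.

I would run the planned pipeline with two additions. First, validate the simulated truth before scoring, using cumulative pseudotime and checking at every level that a classifier given true labels can separate branches in held-out cells. Second, repeat the comparison with a structurally different generator, such as dyngen, and recommend a method only where the rankings agree, marking other levels as unresolved. I am fairly confident that relying on Splatter alone risks misleading advice, although I cannot predict which method it would favour or by how much.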